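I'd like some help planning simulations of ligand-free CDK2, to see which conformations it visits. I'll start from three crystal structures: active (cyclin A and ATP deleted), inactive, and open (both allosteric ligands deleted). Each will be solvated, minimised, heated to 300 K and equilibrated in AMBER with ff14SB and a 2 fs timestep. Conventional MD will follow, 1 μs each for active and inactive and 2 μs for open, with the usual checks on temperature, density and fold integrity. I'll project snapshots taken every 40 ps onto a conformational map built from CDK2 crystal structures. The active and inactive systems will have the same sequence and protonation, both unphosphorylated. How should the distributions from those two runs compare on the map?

With cyclin and ATP removed, your active and inactive systems are the same molecule, so unlimited sampling would give identical distributions, probably dominated by inactive conformations. The question is whether 1 μs approaches that limit.

Interconversion requires the αC helix to rotate, the Lys33–Glu51 salt bridge to break or form, and the activation loop to refold extensively. Such kinase rearrangements typically take roughly tens of microseconds to milliseconds, and convergence requires repeated crossings. Your 25,000 snapshots per run will mostly record local fluctuations, which stable temperature, density and fold cannot distinguish from full equilibration.

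The inactive run should stay near the inactive crystals. The active run may loosen and drift as the helix loses cyclin support, but is unlikely to complete the transition. Relative populations would need enhanced sampling, or many trajectories seeded along the pathway and combined in a Markov state model.

Expect two largely separate distributions, each reflecting its starting structure, whose occupancies cannot be read as the equilibrium populations of ligand-free CDK2.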